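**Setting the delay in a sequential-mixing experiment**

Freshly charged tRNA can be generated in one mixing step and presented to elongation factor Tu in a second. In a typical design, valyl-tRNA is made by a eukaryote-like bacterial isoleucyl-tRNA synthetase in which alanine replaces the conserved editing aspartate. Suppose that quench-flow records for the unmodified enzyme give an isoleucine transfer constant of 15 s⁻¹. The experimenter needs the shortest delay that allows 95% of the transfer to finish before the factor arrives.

Measure valine transfer by the mutant itself before choosing the delay, and expect that it may be slower. Removing this aspartate can impede synthesis even though it belongs to a separate domain. The *E. coli* enzyme tolerates the change at the transfer step, but other orthologues cannot be assumed to do so.

Reaching 95% completion takes about 3/k. The wild-type constant suggests 200 ms, yet a threefold slower enzyme would be only about 63% finished by then. Continuing transfer could then be mistaken for a slow step involving the elongation factor.

1. Adopt 5 s⁻¹, one third of wild type, as a provisional value. This factor comes from a single orthologue and is unexplained, so it serves only for planning. Sluggish steady-state charging would be a hint, but it may reflect product release.
2. Prepare the enzyme with its adenylate already bound and react it with limiting labelled tRNA. Take a pilot at 140 ms and an endpoint at 1.8 s, corresponding to three and roughly forty wild-type half-lives.
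3. Correct both for background and divide pilot by endpoint. This fraction, f, gives k = −ln(1 − f)/0.14 s.
4. Fill in the curve at 0.25, 0.5, 1, 2 and 4 mutant half-lives. At 5 s⁻¹, suitable times are 35, 70, 140, 280 and 550 ms.
5. Obtain k from y = y₀ + A(1 − exp(−kt)). Require a clear plateau, and exclude slow binding by showing that twice the enzyme leaves k unaltered.
6. Set the delay to 3/k using the fitted value. A result of 5 s⁻¹ would call for 600 ms.

A longer delay does not show that the enzyme discriminates against valine. That conclusion would require an isoleucine curve from the same mutant.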